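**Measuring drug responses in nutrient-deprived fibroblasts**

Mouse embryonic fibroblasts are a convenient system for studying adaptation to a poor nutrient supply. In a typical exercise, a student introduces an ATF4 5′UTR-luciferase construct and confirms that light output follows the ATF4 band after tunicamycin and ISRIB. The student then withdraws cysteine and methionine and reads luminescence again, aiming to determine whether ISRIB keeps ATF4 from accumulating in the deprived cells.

A reporter must be calibrated for each stress in which it is used. When cysteine and methionine are missing, ISRIB can abolish the rise in luciferase yet leave an ATF4 band between the fed and deprived levels. Light output alone then exaggerates the block. The reason is unsettled. Deprivation gives a small reporter response and may restrict luciferase synthesis, while native ATF4 also reflects its own transcription and turnover.

Prepare fed, deprived and tunicamycin-treated cultures, each with and without ISRIB, and harvest for luminescence and immunoblotting together. Inspect the reporter's fold induction first, since losing a slight increase proves little. Then calculate, once for light and once for protein:

Fractional inhibition = (S − I)/(S − U)

Here U is the unstressed signal, S the stressed signal, and I the signal with stress and drug. Distrust the result if S − U is close to the replicate scatter. Present both fractions, and draw conclusions about protein from the immunoblot.

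Evidence for this mismatch is limited to one human cell line, so these paired measurements must establish whether it occurs in fibroblasts and how large it is.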